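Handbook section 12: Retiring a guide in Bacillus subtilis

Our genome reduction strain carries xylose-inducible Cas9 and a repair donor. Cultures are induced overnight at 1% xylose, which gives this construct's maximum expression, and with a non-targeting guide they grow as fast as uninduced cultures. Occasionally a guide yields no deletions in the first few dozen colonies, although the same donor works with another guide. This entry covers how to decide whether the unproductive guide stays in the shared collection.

A growth curve shows how much continuous Cas9 expression cells tolerate, which can be far less than they survive briefly. Where toxicity forces a low inducer dose, a guide therefore deserves a short, strong pulse before rejection. Our strain grows normally at full expression, so toxicity has not held the dose down and extra xylose would supply no extra Cas9. Judge the guide under standard induction.

1. Sequence the guide construct and its target, because a mismatch can explain the failure.
2. Repeat the overnight induction alongside the working guide, which checks the medium and the donor.
3. Decide the lowest useful frequency, p, and screen about 3/p colonies. For 2%, that is 150, giving a 95% chance of at least one hit.
4. Confirm candidates by sequencing a PCR product primed outside the homology arms, since internal primers can amplify the donor.
5. Retire the guide if it gives nothing while the control works. Record its frequency as below about 3/n for n colonies, because a finite screen cannot establish zero.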